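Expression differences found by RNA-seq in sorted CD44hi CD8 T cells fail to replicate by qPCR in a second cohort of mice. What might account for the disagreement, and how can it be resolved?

The likeliest explanation is that the two sorts contained different mixtures of cells. The CD44hi gate includes central, effector and virtual memory cells, whose proportions vary with age, sex and housing. Compare the saved sort files, and be suspicious if your hits include subset markers such as Sell, Itga4 or Ccl5.

Next, the original hits may be false positives or overestimates, especially with few mice or groups sorted on different days. Plot each mouse separately, check whether samples cluster by cage or batch, and reanalyze with batch in the model. Favor well-expressed genes with adjusted p below 0.05 and roughly twofold changes.

The qPCR could also be responsible. Confirm 90 to 110% primer efficiency, target the exons that showed the difference, include no-RT controls, and normalize to two or three genes that are stable in your sequencing data.

The quickest way to separate these is to run qPCR on leftover RNA from the first cohort. If the differences disappear, investigate the assays and sample identities. If they hold, the disagreement lies in the mice or sorts.

To settle it, or if no RNA remains, test five to ten preselected genes in a fresh cohort of about six to eight matched mice per group, drawn from several cages and sorted by CD62L and CD49d. Treat anything that fails again as unreplicated.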